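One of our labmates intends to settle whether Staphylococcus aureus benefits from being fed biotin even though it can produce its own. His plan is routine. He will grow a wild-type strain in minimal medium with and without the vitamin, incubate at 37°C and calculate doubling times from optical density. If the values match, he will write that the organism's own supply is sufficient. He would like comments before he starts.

The main change is to run the assay at 30°C. Matching values at 37°C would support only a statement about 37°C. When wild-type USA300 JE2 grows in biotin-depleted Tris minimal succinate medium, 4 nM biotin leaves its rate with no detectable improvement at the optimum, but lowers its doubling time by about a third at 30°C. His plan would miss a benefit of that kind entirely.

That pattern belongs to one strain, dose and medium, and labs have reached differing results. He should treat 30°C as the place to begin and keep a 37°C plate to check how his own system behaves. We recommend this procedure.

1. Strip background biotin by stirring autoclaved medium with 0.01% (v/v) streptavidin agarose at 4°C for 18 hours or longer.
2. Take out the beads with a sterile 0.2 µm filter, and only then add any supplements.
3. Wash an overnight culture once and dilute it to OD600 0.0001. Use this one preparation throughout, so that all treatments begin alike.
4. Fill two 48-well plates with 500 µL per well, each plate carrying triplicates at 0 and 4 nM biotin.
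5. Include a ΔbioA mutant if one is to hand. It should grow only in supplemented wells, and growth elsewhere points to leftover biotin.
6. Shake one plate at 30°C and the other at 37°C, measuring every 15 minutes. Reserve up to 40 hours, since these cultures take hours to double.
7. Calculate doubling times from the exponential part of each curve, and compare the doses within each temperature.

If he finds a benefit, he should leave its cause open. Greater demand for biotin during membrane adjustment is possible, but so is poorer synthesis or retention.

He should proceed with both plates and write his conclusion after the 30°C analysis, naming the temperature for each result.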